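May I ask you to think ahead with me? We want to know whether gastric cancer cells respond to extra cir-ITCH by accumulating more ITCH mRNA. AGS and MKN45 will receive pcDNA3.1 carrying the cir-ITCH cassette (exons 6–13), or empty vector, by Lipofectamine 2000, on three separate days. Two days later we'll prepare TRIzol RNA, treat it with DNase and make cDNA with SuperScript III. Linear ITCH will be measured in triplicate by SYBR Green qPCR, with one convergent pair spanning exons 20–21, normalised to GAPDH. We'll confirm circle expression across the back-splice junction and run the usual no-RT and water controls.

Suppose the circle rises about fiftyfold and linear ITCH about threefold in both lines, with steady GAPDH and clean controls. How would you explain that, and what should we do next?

The first thing I would ask is whether the linear assay could be counting RNA from the plasmid, since circle vectors also produce unspliced linear transcripts and concatemers. For that to happen, the vector would have to contain your amplicon. It carries exons 6–13, whereas your primers span exons 20–21, so neither the circle, its linear by-products nor residual plasmid can supply that template. The signal comes from the cells' own ITCH gene.

Empty vector accounts for the transfection procedure and backbone, and steady GAPDH supports the normalisation. A threefold rise is about 1.6 cycles, comfortably beyond ordinary qPCR scatter when reproduced across three transfections in each line. There is also no reason for it to match the circle's fiftyfold rise, which reflects strong promoter-driven expression over a low baseline.

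A plausible explanation is that cir-ITCH binds microRNAs that would otherwise repress ITCH through its 3′ UTR, allowing the mRNA to last longer. Candidates include miR-7, miR-17 and miR-214. Increased transcription could also raise the mRNA, so the mechanism is the next question.

I would first blot for ITCH protein to see whether it follows the RNA. Then measure ITCH pre-mRNA with intronic primers outside the cassette, and follow mRNA decay after actinomycin D. Slower decay with unchanged pre-mRNA would favour stabilisation. If you see that, test an ITCH 3′ UTR reporter, and compare the normal circle with one whose candidate microRNA sites are mutated, at matched expression. Sponging predicts that the mutant will lose the effect and that the relevant microRNA mimic will blunt it.

On the results you describe, the answer to your question is yes: overexpressing cir-ITCH raises endogenous ITCH mRNA about threefold in both AGS and MKN45 at 48 hours. Report that with the three transfections as your replicates, and move on to protein and mRNA stability.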